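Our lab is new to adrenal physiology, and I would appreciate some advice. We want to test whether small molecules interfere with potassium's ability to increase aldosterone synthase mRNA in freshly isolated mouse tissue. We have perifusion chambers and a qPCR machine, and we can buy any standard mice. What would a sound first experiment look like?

Your most consequential decision is to buy females. Many labs default to males to avoid the estrous cycle, but a step from 3 to 5 mM K+ that roughly doubles Cyp11b2 in female fragments appears to do nothing in male ones. This rests on little evidence and may vary with strain or stimulus, which you can check by piloting both sexes separately.

Start with about six eight-week-old C57BL/6 females per condition. Put them on potassium-deficient food (under 0.02%) overnight, a customary step of unproven necessity. Clean the fat from both adrenals and cut each into four, using one chamber per gland.

Run carbogen-gassed medium at 37°C and 0.15 mL/min. Give both chambers 30 minutes at 3 mM K+, followed by an hour with compound or vehicle. With treatment still present, switch one chamber to 5 mM for 90 minutes. Include 10 nM tacrolimus as a known blocker.

For each mouse, calculate ΔΔCt as stimulated minus control reference-normalized Ct. Vehicle should give about −1, and an inhibitor should move that toward zero. If vehicle is flat, verify sex and diet before adding more potassium.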